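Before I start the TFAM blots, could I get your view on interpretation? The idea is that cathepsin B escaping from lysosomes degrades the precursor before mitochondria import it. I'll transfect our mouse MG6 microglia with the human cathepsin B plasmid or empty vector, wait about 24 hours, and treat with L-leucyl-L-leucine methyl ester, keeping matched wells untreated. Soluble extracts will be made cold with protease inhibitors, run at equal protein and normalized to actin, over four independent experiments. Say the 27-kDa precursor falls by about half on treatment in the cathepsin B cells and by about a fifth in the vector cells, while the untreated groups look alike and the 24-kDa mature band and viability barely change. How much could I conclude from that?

Let's imagine we got these blots and our interpretation later proved wrong. Which step could have fooled us?

One candidate is that human cathepsin B is missorted and meets TFAM without any leakage. But its signal peptide sends it into the secretory pathway, and mannose-6-phosphate sorting works across these species, so overflow should mostly be secreted. For misplaced enzyme to explain the result, it would have to remove a lot of precursor, and we would see that in the untreated cells. Those match the vector group, so this is unlikely.

A step our controls see less directly is extraction, when released enzyme could digest TFAM in the tube. However, our extracts are cold and inhibited, and detergent lysis would release the extra enzyme from untreated cells too. Provided the cocktail covers cysteine proteases, for example with E-64 or leupeptin, this is a poor explanation for a loss that needs treatment.

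Finally, the precursor is a small, transient pool, so it could fall through reduced synthesis or movement into the discarded pellet. General stress from the ester might explain the vector cells' 20%, as might their own cathepsin B. It would not by itself explain the additional 30 points with overexpression, especially with viability preserved, although cathepsin B could act through such an intermediate step. The steady mature band is no contradiction, since that pool is sheltered in mitochondria and turns over more slowly.

So, if the difference between the two treatment responses holds across our four experiments, we can conclude that cathepsin B promotes loss of TFAM precursor after lysosomal damage. That supports degradation before import, though it does not prove direct cleavage or show that the endogenous enzyme causes the smaller fall. We can run the blots as planned, then strengthen the mechanism with a catalytically dead mutant, CA-074Me rescue and cleavage of purified precursor.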